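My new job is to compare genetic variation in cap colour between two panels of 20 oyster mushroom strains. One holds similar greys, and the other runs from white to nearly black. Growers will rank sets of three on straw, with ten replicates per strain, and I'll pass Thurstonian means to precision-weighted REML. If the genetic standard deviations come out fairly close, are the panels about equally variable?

I notice that an entry's weight will depend on how extreme it is. Orderings convey distance through occasional reversals, and entries that are never overtaken, or never overtake, get enormous variances. Weighting then silences the very entries that show the spread.

My white and near-black strains are the likely casualties, while the greys should swap places often. I suspect that the broad panel would shrink most, hiding a real difference.

Close estimates therefore wouldn't establish equal variation. With limited replication, this analysis tends to run low once genetic SD reaches about twice residual SD. Crop simulations suggest about 30 replicates below that ratio, and possibly over 100 above. I'll plot each panel's quasi-variances against its means, looking for exploding tails, and put simulated ranks through both stages, using true spreads beyond my estimates. If the broad panel's spread can't be recovered, I'll add replicates before comparing.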